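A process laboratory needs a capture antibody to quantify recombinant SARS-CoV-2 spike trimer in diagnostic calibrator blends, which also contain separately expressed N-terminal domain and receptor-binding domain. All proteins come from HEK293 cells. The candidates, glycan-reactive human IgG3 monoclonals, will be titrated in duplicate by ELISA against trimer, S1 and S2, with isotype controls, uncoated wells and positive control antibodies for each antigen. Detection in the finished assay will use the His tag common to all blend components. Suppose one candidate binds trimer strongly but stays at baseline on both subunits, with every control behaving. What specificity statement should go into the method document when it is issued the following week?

Strong binding to trimer with nothing on S1 or S2 invites the phrase "trimer-specific", and for an antibody against a protein surface, a quaternary epitope would be a natural explanation. These antibodies recognise glycans, however. Their binding may depend on which sugars are present and how densely they are displayed, particularly with the long, flexible IgG3 hinge allowing both arms to engage. The pattern could reflect glycan processing or avidity without any requirement for assembled spike.

The controls establish that the subunits were coated and recognisable, and that the trimer signal is not general sticking to plastic or IgG3. They do not establish that the subunits carry the relevant glycans in an accessible arrangement.

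What matters in the blend is free N-terminal domain and receptor-binding domain, and neither has been tested. S1 contains both sequences, which is some reassurance, but separately expressed domains can be processed differently and expose different surfaces. A shared HEK293 host removes differences between expression systems without making their glycoforms identical. The heavily glycosylated N-terminal domain is the more obvious risk. The format also reverses in the finished assay, where densely immobilised antibody meets soluble antigen, so a negative on coated S1 may not carry over.

Detection offers no second layer of selectivity. Every component has the His tag, so any captured domain would be reported as trimer, while a domain competing for antibody could also depress recovery. Testing this takes a day or two with proteins the laboratory already has.

Before issue, I would run the actual domain lots in the finished capture format at their highest blend concentrations, both alone and added to a known low trimer concentration. If they give blank-level signal alone and leave recovery within tolerance, the document should say: "Detects spike trimer, with no detectable cross-reactivity or interference from the tested N-terminal and receptor-binding domain preparations at the stated concentrations; no binding to coated S1 or S2 was observed." If either interferes, I would choose another capture antibody.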